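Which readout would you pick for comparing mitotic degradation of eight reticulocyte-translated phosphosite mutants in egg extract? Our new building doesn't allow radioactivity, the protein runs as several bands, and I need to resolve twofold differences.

I'd use a HiBiT tag with the lytic luminescence assay. It sums all the phosphorylated forms into one number, is linear over several orders of magnitude, and should comfortably resolve twofold differences in half-life. At 11 residues, it is also less likely to disturb degradation than a whole luciferase.

1. Tag all constructs at the end furthest from the degron. First confirm that tagged wild type disappears in mitotic extract and is stabilised in interphase or by 100 to 200 µM MG132.

2. Match inputs by luminescence, topping up with blank lysate from the same lot. Add one volume to ten of extract containing 100 µg/ml cycloheximide, at 20 to 22°C.

3. Take duplicate 2 µl samples at 0, 10, 20, 40, 60 and 90 minutes, adjusting after the pilot. Snap-freeze them so that everything can be read together.

4. Dilute about 50-fold in cold buffer with 0.1% BSA, mix with an equal volume of detection reagent in a white plate, and read after ten minutes. Dilution reduces quenching by haem and extract, but check linearity with a dilution series in the same background.

5. Subtract a no-template blank, normalise to time zero and fit the decay, allowing for a plateau. Run all eight mutants and wild type together in three independent extracts, and compare half-lives and final levels relative to wild type, because batches vary considerably.

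The main catch is that a stable tagged fragment still gives light. Run one wild-type time course on a HiBiT blot to confirm that loss of signal tracks loss of full-length protein.

If that blot shows several bands at time zero and a slow form that persists, lysate kinases may be giving the protein a head start towards a protected, hyperphosphorylated state, which could skew mutant comparisons. This depends on the protein, so compare untreated wild type with a portion given bead-bound alkaline phosphatase (30 minutes at 37°C), passing both through desalting spin columns to remove any beads. Pretreat all constructs only if that makes degradation more complete.

Without a luminometer, I'd use a near-infrared western against an epitope tag, treating samples with lambda phosphatase to collapse the bands, or boxing the whole ladder. Include a twofold dilution series on each blot. This is also the better choice if you want to see the shifts, in which case omit the lambda phosphatase. Fluorescent lysine labelling avoids recloning, but it is less sensitive and modifies residues that may be needed for ubiquitination.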